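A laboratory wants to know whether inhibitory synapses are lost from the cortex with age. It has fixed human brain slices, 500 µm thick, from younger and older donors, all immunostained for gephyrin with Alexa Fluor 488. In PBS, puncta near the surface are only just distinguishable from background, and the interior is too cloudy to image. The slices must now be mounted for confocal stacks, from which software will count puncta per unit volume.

A punctum is counted only if it stands above background, so the density estimate depends on the mounting medium. The customary refractive index matching solution, RIMS, contains roughly 80-88% w/v iohexol (Histodenz). Iohexol and related iodinated contrast agents dim xanthene dyes, including Alexa Fluor 488, and the loss increases with concentration. Faint synapses can therefore drop out of the count in a perfectly transparent slice.

Use less iohexol and supply the remaining index with other solutes. OPTIClear does this, reaching an index of 1.47-1.48 with 32% iohexol.

1. Dissolve 2.0 g N-methylglucamine, 2.05 mL 2,2'-thiodiethanol and 3.2 g iohexol in a little water. Adjust to pH 7-8 with hydrochloric acid and make up to 10 mL.
2. Record reference images of spare slices in PBS.
3. Incubate the washed spares in at least three tissue volumes of medium at 37 °C, agitating gently. Six hours is usually sufficient. Give any other candidate medium its own slices.
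4. Mount in the incubation solution and promptly reimage the same puncta at identical settings.
5. Calculate retention as (signal − background in medium) / (signal − background in PBS). Use superficial puncta, where improved transparency is least likely to conceal dimming.
6. Compare signal with background at the bottom of the counting volume, and repeat after the expected imaging delay. Adopt the brightest medium that reaches this depth.
7. Process both age groups with the same medium and immersion time, acquire the stacks, and divide each count by its imaged volume.
8. Store the slices in PBS, since prolonged immersion costs signal.

OPTIClear reduces the dimming without eliminating it, so the result remains a density of detectable puncta. Its support comes mainly from dye tests and human brain tissue, and its benefit for sparse puncta is an extrapolation, which steps 5 and 6 let you check.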